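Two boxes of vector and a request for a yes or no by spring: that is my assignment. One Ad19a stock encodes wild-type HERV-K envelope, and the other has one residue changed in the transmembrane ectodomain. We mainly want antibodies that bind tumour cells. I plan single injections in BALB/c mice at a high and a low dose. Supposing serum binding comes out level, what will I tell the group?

Level binding would come from the antigen and its vehicle acting together, so I couldn't pin it on the antigen alone. In mice, a HERV-K envelope mutant can match wild type at multiple adenoviral doses and still raise stronger antibody responses as adjuvanted protein or mRNA. Perhaps adenovirus provides enough innate stimulation to make the mutation redundant. I don't need to settle that to see that a "no" would be premature.

Antibodies are our priority, so protein suits us. I'll need both transmembrane ectodomains and roughly ten mice for each. A dose will be 5 µg under the skin, in 100 µL of AddaVax mixed 1:1 with PBS. I'll test every serum at 1:50 on cells expressing wild-type envelope, since that is what the antibodies must recognise. Then I'll compare the two protein groups with each other. Higher binding would support the mutant as a protein immunogen, without showing that it improves our Ad19a vaccine.

If the vectors come out level, I'll tell the group that the mutant stays, and order both proteins that week.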